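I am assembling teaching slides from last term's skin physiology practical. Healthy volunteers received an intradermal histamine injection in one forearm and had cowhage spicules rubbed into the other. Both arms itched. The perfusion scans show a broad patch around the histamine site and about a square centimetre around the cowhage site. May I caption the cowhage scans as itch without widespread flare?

Scans like these arise because histamine recruits the mechano-insensitive C-fibres that spread flare, while superficial cowhage largely spares them. Cowhage does produce a broad flare when injected as an extract, apparently by reaching deeper endings. In your practical only the histamine was injected, and the cowhage went in on spicules, so the caption is right. A patch of about 1 cm² fits a local response. Choose scans with no spreading flare and clearly reported itch, and include the words "cowhage spicules" in the caption so that students know the route.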